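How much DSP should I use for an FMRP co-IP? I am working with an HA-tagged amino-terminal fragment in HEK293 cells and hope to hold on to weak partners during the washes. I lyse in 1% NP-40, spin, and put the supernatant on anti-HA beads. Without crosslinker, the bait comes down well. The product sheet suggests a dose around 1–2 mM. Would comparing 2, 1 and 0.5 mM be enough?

All three could be roughly a hundred times too high. FMRP associates with itself and with ribosomes, and DSP probably joins those assemblies into material that your spin removes. Expect to lose most of the bait at such doses. A few more halvings may not rescue it either.

Center your test on 10 µM, with samples at 0, 0.5, 1, 5, 10, 25, 50 and 100 µM. Add fresh DSP from 100× stocks in dry DMSO to washed cells in PBS, using the same cell number and volume throughout. Allow 30 minutes at room temperature, followed by 15 minutes in 20 mM Tris, pH 7.5.

After lysis, save the pellets. Run equal cell equivalents of both fractions with reducing agent and probe for HA and endogenous FMRP. Divide pellet signal by soluble signal, and pick the last dose before either ratio clearly exceeds the no-DSP value.

These numbers have little testing behind them, and soluble bait is not necessarily crosslinked. Look for larger species on a non-reducing gel and compare partner recovery with your untreated IP.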